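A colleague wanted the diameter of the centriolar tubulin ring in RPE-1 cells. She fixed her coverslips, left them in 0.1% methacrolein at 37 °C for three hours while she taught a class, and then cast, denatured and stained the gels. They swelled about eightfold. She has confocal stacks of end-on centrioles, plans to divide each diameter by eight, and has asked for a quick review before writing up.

A dense structure can expand less than the gel around it. Three hours in methacrolein holds centrioles to roughly fivefold expansion, probably through overfixation, so dividing by eight would underestimate their diameter by about 40%. She should prepare new coverslips, anchor for only 7–10 minutes at the same concentration and temperature, and wash promptly in PBS. Even 20 minutes costs about 15% of the diameter. Evidence for this window is limited, so she should confirm that expanded diameter divided by an independently known native diameter, for the same marker, matches the gel factor.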